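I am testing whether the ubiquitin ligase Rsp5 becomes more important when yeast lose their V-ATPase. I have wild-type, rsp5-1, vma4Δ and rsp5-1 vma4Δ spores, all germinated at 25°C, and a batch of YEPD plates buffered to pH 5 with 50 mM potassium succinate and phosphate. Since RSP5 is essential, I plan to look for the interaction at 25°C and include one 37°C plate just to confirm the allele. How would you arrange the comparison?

Each spot reflects genotype, temperature and medium together, and your medium changes what 37°C does. On pH 5 YEPD, rsp5-1 single mutants grow at that temperature, as do glc7-12 mutants. Very poor growth appears when either allele is combined with a vma deletion. Your warm plate is therefore likely to be the best test of the interaction, and it deserves full replication.

Confirm the allele separately by spotting rsp5-1 and wild type on YEPD with and without buffer at both temperatures. Expect the mutant to fail at 37°C only without buffer. If it grows there too, examine the stock and incubator. This check is worthwhile because suppression has only been described qualitatively, for two alleles.

Then spot independent spores of all four genotypes together at pH 5, at both temperatures, and confirm vma4Δ by poor growth at pH 7.5. Set wild-type fitness to 1 on each plate and multiply the single-mutant values. A double mutant well below that product indicates a negative interaction. Claims about ubiquitination itself will need a direct assay.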